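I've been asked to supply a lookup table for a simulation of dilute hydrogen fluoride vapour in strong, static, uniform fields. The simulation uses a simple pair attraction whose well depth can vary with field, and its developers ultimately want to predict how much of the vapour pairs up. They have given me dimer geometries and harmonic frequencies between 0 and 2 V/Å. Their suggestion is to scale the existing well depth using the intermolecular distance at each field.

In an applied field, a hydrogen bond can strengthen considerably while its contact length stays almost constant. Scaling by distance could therefore give a nearly flat table, and the error would enter the predicted pairing exponentially. The contact force constant only describes curvature. I need actual binding energies.

1. I'll direct the field along the donor bond toward the acceptor and switch off automatic reorientation. At every field, I'll obtain the geometry and harmonic frequencies with CCSD/aug-cc-pVTZ, following the linear conformer that the field favours, even at zero field.

2. I'll optimize the monomer at each of those fields with its dipole aligned. Everything depends on this reference, because molecules that separate remain in the field. A zero-field monomer would inflate the attraction.

3. I'll run CCSD(T) with triple- and quadruple-zeta bases, extrapolate the correlation energy using (64E₄ − 27E₃)/37, and add it to a well-converged Hartree–Fock energy.

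4. I'll tabulate D(F) = 2E_monomer(F) − E_dimer(F). The developers need to know that it already includes monomer deformation and reorientation, while zero-point and thermal effects require separate treatment.

5. I'll pick out the donor stretch by its atomic motions and calculate Δν = ν(F) − ν(0), also checking whether the donor bond lengthens. Free hydrogen fluoride shifts by roughly 80 cm⁻¹ per V/Å, so I need the monomer control.

6. I'll plot Δν against D. The red shift should broadly follow strengthening above about 0.5 V/Å, but near there it can suggest a gain that the energy doesn't show. D goes in the table regardless.

7. To check the mechanism, I'll run symmetry-adapted perturbation theory in the field, comparing its total with the coupled-cluster interaction energy for monomers frozen as they sit in the dimer. Induction's share should grow.

The onset is only coarsely known, so I'll add points around it. I'll end the table if convergence fails, which may happen beyond about 1.5–2.5 V/Å, and label it for isolated, aligned pairs only.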